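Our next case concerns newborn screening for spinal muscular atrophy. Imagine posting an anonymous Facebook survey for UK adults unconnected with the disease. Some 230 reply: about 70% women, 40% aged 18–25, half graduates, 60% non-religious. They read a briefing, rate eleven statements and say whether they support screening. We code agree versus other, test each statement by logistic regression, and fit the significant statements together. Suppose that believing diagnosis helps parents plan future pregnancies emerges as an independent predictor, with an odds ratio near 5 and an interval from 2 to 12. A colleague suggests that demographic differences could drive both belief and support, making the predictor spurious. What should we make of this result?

The odds ratio compares respondents who hold the belief with respondents who do not, all recruited and briefed alike. The young, female, educated skew therefore limits national estimates of support, but does not itself create the association. Demographic differences between the two belief groups would not automatically cancel, however. Religion, for example, could influence views on both reproductive planning and screening.

To explain an odds ratio of 5 entirely, such a factor would need strong links to both answers, roughly fourfold or more on a risk-ratio scale when support is common. Even erasing the lower limit of 2 would take links of roughly twofold with each. Age, sex, education and religion are unlikely to separate support for a newborn test so sharply, particularly after adjustment for other attitudes that already carry some of their influence. Modest confounding is plausible, but a wholly spurious association is not the likely explanation.

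Choosing significant statements from eleven candidates also tends to inflate the surviving estimates. This makes 5 potentially generous, but the interval corresponds to a p-value below roughly 0.001, so chance selection is a poor explanation for the whole effect.

The result is best read as a real association of imprecise size: among these respondents, valuing diagnosis for future pregnancy planning goes with substantially greater support for screening. Adding the recorded demographics to the model would answer the colleague directly and will probably leave it standing. It does not establish that promoting the belief would increase support.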